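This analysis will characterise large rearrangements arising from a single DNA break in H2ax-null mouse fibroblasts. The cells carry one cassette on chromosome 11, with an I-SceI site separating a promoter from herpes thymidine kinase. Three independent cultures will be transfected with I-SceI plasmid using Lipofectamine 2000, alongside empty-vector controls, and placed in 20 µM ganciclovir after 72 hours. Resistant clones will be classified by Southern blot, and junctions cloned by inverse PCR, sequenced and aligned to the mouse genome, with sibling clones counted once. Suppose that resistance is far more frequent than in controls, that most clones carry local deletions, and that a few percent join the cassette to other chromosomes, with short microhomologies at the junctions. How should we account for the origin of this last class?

Let's draw the cut cassette and ask where its partner end comes from. I-SceI is a yeast enzyme, and using it as a single cutter relies on its 18-base site being absent from a much larger mammalian genome. It tolerates some mismatches, so the mouse genome does contain cryptic sites, and we could be joining two nuclease cuts. Empty-vector controls can't distinguish that, because they lack both cuts.

For this to explain the class, cryptic cuts would have to supply most available partner ends. Those sites are generally cut far less efficiently than the true one, while dividing H2ax-null cells suffer spontaneous breaks throughout the genome and are poor at keeping the ends together. We should therefore expect cryptic sites to account for a minority. Our sequences will also test this. We can inspect the intact reference around each partner breakpoint for a near-match to the site, allowing for resection, and look for the same locus recurring across independent cultures.

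The other assumption is that a junction represents a whole chromosome arm. Breaks can also capture short copied or excised pieces from elsewhere, which would look like translocations in a short inverse PCR read. Reading through to see whether chromosome 11 resumes, alongside the Southern pattern, should expose most of these. A reciprocal junction or chromosome painting would confirm the true exchanges.

We should therefore attribute this class mainly to one induced break misjoining with a spontaneous break on another chromosome, with separation of promoter from thymidine kinase giving resistance. The short microhomologies fit end joining, possibly the alternative pathway, although a few matching bases cannot identify the pathway. Scattered partners without I-SceI-like sequences would support that reading, and any exceptions should be listed separately. We can say that one engineered break suffices, while recognising that the few percent describes selected clones and is not a rate per break.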